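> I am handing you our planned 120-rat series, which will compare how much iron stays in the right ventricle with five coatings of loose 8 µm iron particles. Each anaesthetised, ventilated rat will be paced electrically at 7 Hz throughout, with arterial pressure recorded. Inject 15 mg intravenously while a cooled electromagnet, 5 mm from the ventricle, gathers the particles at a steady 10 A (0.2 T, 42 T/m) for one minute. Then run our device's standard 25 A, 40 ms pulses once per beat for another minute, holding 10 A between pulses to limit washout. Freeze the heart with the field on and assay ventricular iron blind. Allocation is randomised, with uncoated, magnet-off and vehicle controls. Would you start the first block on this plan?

What catches my attention first is that the pulses act on the heart as well as on the iron. Particles held against the ventricular wall will press harder when the current rises from 10 to 25 A, and it is established physiology that mechanically prodding myocardium can trigger a beat. In a freely beating heart, the magnet could become a pacemaker. A coating that retained more iron might then change the heart rate, and with it its own washout.

Does that survive in your preparation? Every rat is already driven at 7 Hz, and the magnet fires once per beat, so there is one 40 ms pulse in each 143 ms cycle and no competing rate. That removes the main route by which coatings could acquire different rhythms. An occasional premature beat remains possible, but ectopy or lost capture substantial enough to alter washout should appear in the arterial pressure you already record. I see no reason there to redesign the series.

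Heating is another candidate. Pulsing for 28% of each cycle raises average coil dissipation to about two and a half times the holding level. However, the coil is cooled, the exposure lasts a minute, and all coatings receive the same waveform. Particles escaping between pulses or during collection would matter more, but the holding current maintains the force that gathered them, and you freeze with the field on.

Escaped 8 µm particles could lodge in the lungs and load the right ventricle. The experiment is brief and terminal, though, and serious obstruction should also lower arterial pressure. Coatings may differ in clumping or adhesion, but those are part of the retention you want to compare. Finally, native iron in blood and muscle is accounted for by the vehicle group, while the magnet-off group measures passive trapping.

I am reasonably confident that this will give a fair comparison of the coatings under your device's standard operation. Yes, I would start the first block as planned.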